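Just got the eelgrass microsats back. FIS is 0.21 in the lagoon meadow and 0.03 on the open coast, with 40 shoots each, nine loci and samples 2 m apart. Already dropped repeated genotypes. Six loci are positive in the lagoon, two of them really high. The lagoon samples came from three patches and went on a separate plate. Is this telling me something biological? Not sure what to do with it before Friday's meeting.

Possibly, but I wouldn't call it inbreeding yet. My bet is that null alleles or dropout at those two loci are inflating a smaller, real signal from pooling three patches.

First, recalculate FIS without the two, with a bootstrap interval. If it falls to near the coastal value, the result rests on suspect markers. Run Micro-Checker and inspect their traces for weak second peaks and extra blanks. Because plate and site are confounded, rerun about a dozen lagoon homozygotes alongside a few coastal heterozygotes. Recovered alleles mean a plate problem, whereas true nulls will stay hidden and those loci are best dropped.

Next, calculate FIS within each patch. If it shrinks and the patches differ in allele frequencies, you have a Wahlund effect and should report them separately. With about 13 shoots each, trust the direction more than the value.

A deficit that persists across loci within patches makes selfing or mating among relatives plausible, especially in a sheltered lagoon with large clones. Your discarded repeats will show whether it is more clonal, and a positive g2 in inbreedR would support inbreeding without being fooled by nulls.

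For Friday, bring a per-locus plot and the recalculated values, which should take an afternoon. Call it a heterozygote deficit in the lagoon, with the plate check pending.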